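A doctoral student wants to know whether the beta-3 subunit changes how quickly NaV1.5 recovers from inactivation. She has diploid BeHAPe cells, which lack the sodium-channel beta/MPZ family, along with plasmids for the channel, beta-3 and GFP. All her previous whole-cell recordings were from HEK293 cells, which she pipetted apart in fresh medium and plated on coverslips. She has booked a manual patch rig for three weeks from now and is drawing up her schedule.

**1. What must she start first, and why?**

She needs conditioned medium, because fresh medium makes BeHAPe membranes bleb, which can prevent gigaohm seals. Adding beta-3 will not cure this. She should grow the cells to confluence in IMDM with 10% serum, culture them another week, filter the medium at 0.22 µm and store it at 4°C.

**2. How should she obtain single cells?**

Trituration also promotes blebs, so a mesh must do most of the work. At 24 hours after transfection, she lifts the cells with Versene, washes and resuspends them in conditioned medium, and immediately passes them through 10 µm nylon mesh. With minimal pipetting, she plates them sparsely in conditioned medium across several 35 mm plastic dishes. Coverslips would need a pilot.

**3. How should she organize recording?**

She starts 12–16 hours later, moving one dish at a time into bath solution and finishing with smooth cells within about 30 minutes. The relief is partial and the evidence is qualitative, from one laboratory, so a pilot session should set her expected yield.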